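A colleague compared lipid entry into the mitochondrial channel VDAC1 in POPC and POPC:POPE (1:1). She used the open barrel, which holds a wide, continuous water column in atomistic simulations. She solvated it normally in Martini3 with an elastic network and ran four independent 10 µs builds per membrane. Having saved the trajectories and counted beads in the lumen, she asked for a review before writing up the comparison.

The design is appropriate. The main concern in reviewing this sort of work is whether the model samples the intended hydration state. A hydrophobic pore that empties atomistically can remain wet in Martini3 with an elastic network, changing both the amount of lipid admitted and the apparent effect of composition. Such a pore needs an additional condition with water excluded. Open VDAC1, however, holds a continuous water column at atomistic resolution. Her normally solvated systems represent the state she wants, and no dry runs are needed.

She can complete the analysis in the ordinary way.

1. She should confirm that the protein model, network, temperature, salt and run settings match between membranes, so that composition is the only intended difference.

2. She should discard the equilibration period and align the remaining frames on the barrel, which keeps the counting region in the same place.

3. She should define one cylinder inside the lumen and use it throughout. It must be narrow enough to omit lipids resting against the outer wall.

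4. She should record water beads, headgroup beads, tail beads and distinct lipid molecules separately. This distinguishes one deeply inserted lipid from several touching the rim.

5. For comparison with atomistic work, she can multiply bead counts by about four to estimate water molecules or lipid heavy atoms. A few headgroups in the water-filled lumen would not establish block.

6. She should calculate one mean per build and use the four means per membrane to estimate uncertainty, because neighbouring frames are correlated.

7. She should report the difference between membranes with its confidence interval, stating that it applies to the open barrel. Both lipids are zwitterionic, so the comparison does not test net charge.

The existing trajectories supply everything these steps require, and she can proceed with the write-up.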